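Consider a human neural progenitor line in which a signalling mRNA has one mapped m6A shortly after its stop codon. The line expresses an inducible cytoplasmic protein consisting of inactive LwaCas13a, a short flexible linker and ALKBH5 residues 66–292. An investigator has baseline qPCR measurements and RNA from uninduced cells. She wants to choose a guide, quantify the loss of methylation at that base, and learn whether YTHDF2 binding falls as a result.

The data arise from a mixture of methylated and unmethylated transcripts. In SELECT, two DNA probes anneal on either side of the base and are joined by elongation and ligation. Methylation hinders joining, so less product reaches qPCR.

1. Let N be the transcript count, m the methylated fraction, and e the relative yield from methylated RNA, which is below 1. Product is proportional to N[1 − (1 − e)m].

2. An unmethylated position on the same transcript reports N alone. Taking ΔCt = Ct(site) − Ct(reference) therefore cancels abundance.

3. Let the editor remove a fraction f of the marks during about 24 hours of induction. With ΔΔCt = ΔCt(induced) − ΔCt(uninduced), and doubling each cycle, R = 2^(−ΔΔCt) = [1 − (1 − e)m(1 − f)]/[1 − (1 − e)m]. Demethylation makes R exceed 1.

4. Everything now depends on f, which guide placement governs. ALKBH5's preference for single strands suggests binding beside the site. For this fusion, however, a gap of only 3 nt can leave f near zero, giving R near 1 however important the mark is. Covering guides give partial removal. This rule is empirical, and how the enzyme reaches the paired base is unknown. Distances that suit other Cas13 editors do not transfer.

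5. The guide window must therefore contain the adenosine, numbered 0. Choose a unique 28-nt stretch, by default −14 to +13, and take its reverse complement as the spacer. Compare two or three overlapping windows and keep the highest R. Evidence for the sharp boundary comes mainly from one site, so check it with a flanking guide as a likely negative.

6. A covering guide also occupies YTHDF2's binding site, so lost binding combines obstruction with demethylation. Measure input-normalised RIP with a non-targeting control and with the same guide plus inactive H204A. Only loss beyond that with H204A can be assigned to demethylation.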